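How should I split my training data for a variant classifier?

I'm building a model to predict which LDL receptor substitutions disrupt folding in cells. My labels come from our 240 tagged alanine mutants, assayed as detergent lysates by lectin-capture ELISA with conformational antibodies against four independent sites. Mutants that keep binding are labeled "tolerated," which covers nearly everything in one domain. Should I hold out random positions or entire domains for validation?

**Accepted answer:** Whether a mutant looks folded to antibodies can depend on how the protein is presented. Solubilization and lectin capture may change epitope exposure or enrich certain molecules, so your "tolerated" class could contain many mutants that look impaired in cells. Holding out domains is sensible, but no split repairs those labels.

Have the panel repeated by flow cytometry on fixed, permeabilized cells. Above all, include ELISA passes, particularly conserved and buried positions in that quiet domain.

Keep both assays in their linear range and compute 100 × (mutant − mock)/(wild type − mock). Exclude mutants whose tag signal is under about 40%, then flag those with all conformational antibodies under 50%. Using replicates, relabel them as retained in both, impaired in both, or format-dependent. Keep that last class separate and check its surface delivery, because flow isn't ground truth.

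Don't substitute a blanket correction. The evidence for this discrepancy is limited, and it may affect one domain while sparing others. With your current labels, the model predicts antibody binding after extraction and capture.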